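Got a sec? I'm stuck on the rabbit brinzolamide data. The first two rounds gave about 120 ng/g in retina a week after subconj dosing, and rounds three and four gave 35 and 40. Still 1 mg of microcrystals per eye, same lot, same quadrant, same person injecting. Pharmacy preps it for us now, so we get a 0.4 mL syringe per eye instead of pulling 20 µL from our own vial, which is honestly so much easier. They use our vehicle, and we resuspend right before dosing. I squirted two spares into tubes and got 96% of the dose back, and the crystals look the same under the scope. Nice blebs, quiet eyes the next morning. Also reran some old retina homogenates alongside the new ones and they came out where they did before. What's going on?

My bet is the injection volume. Going from 20 µL to 0.4 mL puts the same 1 mg in twenty times the fluid, which can cut retinal levels severalfold with slowly dissolving crystals. A bleb that large covers more sclera, but probably also loses more drug to conjunctival blood vessels and lymphatics. It may leak back through the needle track too, leaving less of a depot to feed the retina. It can still look fine, and your spares only show what leaves the syringe, not what stays in the eye. Your other checks make underfilling, crystal changes and assay drift unlikely.

Ask pharmacy for the original 50 mg/mL, rather than 2.5 mg/mL, in a small vial. Resuspend it and draw 20 µL with your old syringe and needle, since that volume is hard to deliver from a standard prefilled syringe. Inject slowly and wait about 30 seconds before withdrawing.

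To confirm it, compare 20 µL and 0.4 mL made from one pharmacy stock, sampling retina at day seven. Four eyes each may do if your earlier values were tight, but allow about a dozen if they were widely scattered, plus a couple for early sampling. The route of loss is less certain:

- To check for leakage, blot the site and lid margin for the first few minutes and assay the swabs. This gives the quickest answer, though clean swabs don't rule out a volume effect.
- To check for spreading and clearance, open the early eyes within a few hours, see where the crystals sit, and assay the tissue there. Repeat at day seven. Poor early recovery points to leakage, while good recovery over a wide area followed by a steeper decline points to faster clearance.

If 20 µL brings you back to about 120 ng/g, write both volume and concentration into the pharmacy order. If both arms stay low, compare your own preparation with theirs at 20 µL, and ask about sterilization and storage time. Should they be unable to make it that concentrated, 50 µL at 20 mg/mL is worth testing.

Keep rounds three and four as a separate high volume condition rather than pooling them with the first two.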